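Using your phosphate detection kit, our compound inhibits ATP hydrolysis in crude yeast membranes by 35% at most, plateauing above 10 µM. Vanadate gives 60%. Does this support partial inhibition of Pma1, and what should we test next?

It is consistent with partial inhibition of Pma1, but doesn't establish it. If both percentages refer to total activity and the compound acts only on the vanadate-sensitive portion, it inhibits about 58% of that portion. However, crude membranes contain several ATPases, and completely inhibiting another one could give the same plateau. Notably, 35% is close to the 40% that vanadate leaves behind.

The most useful next experiment is to compare vehicle, compound at 30 µM, vanadate at 100 µM, and both together, with matched DMSO. If the combination stays near 60% inhibition, the compound acts within the vanadate-sensitive activity. If it approaches 95%, the target is something else, such as the mitochondrial or vacuolar ATPase. An intermediate result suggests that it affects both portions.

Use membranes prepared that day from unstarved cells. Starvation and frozen storage together can leave crude membranes with almost no Pma1 activity, while other vanadate-sensitive ATPases hide the loss.

Then repeat the dose response under conditions that favour Pma1: pH 6.5, about 5 mM MgATP, 5 mM azide, 50 mM potassium nitrate and 0.2 mM ammonium molybdate. These additions suppress mitochondrial ATPase, vacuolar ATPase and acid phosphatase, respectively. Run parallel wells with 400 µM vanadate or 40 µM oligomycin, and calculate Pma1 activity as the vanadate-sensitive rate minus the oligomycin-sensitive rate. If the compound has no further effect in oligomycin, its target is probably in that background. Keep phosphate release linear with time and protein.

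Solubility is the other main suspect, since a compound that comes out of solution near 10 µM will also plateau. Spin a high concentration in assay buffer without membranes and measure what remains in the supernatant by UV absorbance or HPLC. On your next plate, also run phosphate standards with and without compound, plus compound and ATP without membranes, to reveal any interference with detection.

If the plateau survives these checks, confirm it in enriched plasma membranes or, ideally, purified Pma1, because vanadate also inhibits other P-type ATPases and ABC transporters such as Pdr5. A reproducible plateau there, with the compound still soluble, would be good evidence for partial inhibition. Follow that with an ATP titration to see whether it changes Km or Vmax, and keep glucose treatment of the cells consistent throughout, since it alters Pma1 kinetics.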